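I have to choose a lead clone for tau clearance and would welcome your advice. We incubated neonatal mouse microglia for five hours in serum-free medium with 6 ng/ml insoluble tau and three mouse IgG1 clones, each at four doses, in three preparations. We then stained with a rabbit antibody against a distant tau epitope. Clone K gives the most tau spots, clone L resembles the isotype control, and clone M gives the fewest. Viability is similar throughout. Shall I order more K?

Those spots are the tau your cells took in minus what they degraded. Fcγ receptor engagement promotes degradation, so effective IgG1 can roughly halve staining, while complexes that miss the receptor still enter and can double it. K could be your worst clearer.

Using above-background spot area per viable cell, rank by 1 − (candidate/isotype) within each preparation, across doses. M provisionally leads. Before ordering, test M as an effectorless variant or with anti-CD16/CD32. Staining should rebound, which argues against masking or blocked entry. This check matters because the pattern is not established across culture systems.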